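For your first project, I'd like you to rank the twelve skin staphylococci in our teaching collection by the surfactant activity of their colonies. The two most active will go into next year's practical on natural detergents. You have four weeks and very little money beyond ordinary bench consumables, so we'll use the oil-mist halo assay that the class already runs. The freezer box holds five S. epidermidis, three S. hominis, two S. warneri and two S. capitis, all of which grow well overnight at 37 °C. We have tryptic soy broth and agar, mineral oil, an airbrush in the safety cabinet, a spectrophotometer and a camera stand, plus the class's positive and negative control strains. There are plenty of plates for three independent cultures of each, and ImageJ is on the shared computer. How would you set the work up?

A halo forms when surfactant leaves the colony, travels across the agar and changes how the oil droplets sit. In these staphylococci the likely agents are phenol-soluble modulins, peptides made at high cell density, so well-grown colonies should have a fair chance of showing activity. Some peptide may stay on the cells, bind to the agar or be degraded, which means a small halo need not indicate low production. For a ranking, the question is whether those effects would be similar in every strain. With four species, I can't assume so. Their peptides may differ in solubility and stickiness, and an active colony could come last simply because its surfactant stays put. Repeating the halos would repeat that error, whereas washing material off the colony would let me test it directly.

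After a week of practice, I'll grow three independent cultures of all twelve and spot each on paired plates. One plate gets the oil mist. The unsprayed colony gets vortexed in 500 µL of water, and I'll measure how widely 20 µL spreads on Parafilm after a minute. Treating the class controls the same way will show whether cells alone spread the drop. Water may not recover everything, so I'll present the two rankings side by side and repeat any that conflict. I'll recommend the two strongest extracts as the most active colonies, noting what size of halo the students should expect from each.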